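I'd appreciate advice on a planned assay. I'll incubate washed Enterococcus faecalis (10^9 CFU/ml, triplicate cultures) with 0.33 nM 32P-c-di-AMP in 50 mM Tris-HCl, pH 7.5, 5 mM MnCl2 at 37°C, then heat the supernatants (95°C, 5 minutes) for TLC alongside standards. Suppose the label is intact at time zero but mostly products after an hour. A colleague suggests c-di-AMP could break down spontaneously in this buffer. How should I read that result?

The natural reading is that the washed cells degrade c-di-AMP supplied from outside. You start with intact substrate, add bacteria, and recover mostly products in the supernatant an hour later.

Your colleague's suggestion has a chemical basis. Like RNA, c-di-AMP has 2′-hydroxyl groups next to its phosphodiester bonds, and divalent metals such as manganese can promote cleavage of those bonds. To explain your result, however, that reaction would need a half-life of under an hour at pH 7.5 and 37°C. Unassisted by enzymes, RNA-type linkages in millimolar divalent metal under these conditions have half-lives of roughly days or longer, and c-di-AMP is a stable molecule that is routinely incubated in manganese buffers for phosphodiesterase assays. I would expect a few percent loss at most, and probably much less. The low substrate concentration doesn't change this, because with manganese in vast excess, the fraction hydrolysed per minute is independent of how much c-di-AMP you add.

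The harshest step is the five minutes at 95°C, but your time-zero sample goes through that too. Its intact label shows that neither heating nor chromatography is generating the products. Meanwhile, 0.33 nM amounts to only about 200 molecules per CFU at your cell density, so quite modest enzyme activity could convert most of it within the hour.

The enzymatic reading therefore holds, and spontaneous breakdown is far too slow to account for it. A buffer-only lane incubated for the hour is an easy way to display the background in your figure, but I would expect it to look like time zero. Use the standards to assign the products, such as pApA, AMP or phosphate, and report that washed E. faecalis suspensions degrade extracellular c-di-AMP. Earlier time points will give you a rate, since most of the substrate is gone by 60 minutes.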